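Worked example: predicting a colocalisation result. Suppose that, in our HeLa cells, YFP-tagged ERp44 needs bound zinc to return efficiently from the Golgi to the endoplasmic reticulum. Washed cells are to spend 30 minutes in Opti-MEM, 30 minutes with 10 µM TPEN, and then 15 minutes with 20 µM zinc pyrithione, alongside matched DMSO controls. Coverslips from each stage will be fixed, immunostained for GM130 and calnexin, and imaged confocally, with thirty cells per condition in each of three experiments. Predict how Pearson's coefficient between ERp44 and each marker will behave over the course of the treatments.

I'll follow ERp44 from the ER, where most of it sits because retrieval from the Golgi is fast. Half an hour in Opti-MEM should change little. TPEN then removes available zinc, slowing return while forward traffic continues, so ERp44 should collect in the Golgi.

Could it carry on into the medium and vanish from my images? Some probably will, but erasing the Golgi signal would require onward exit to be about as fast as the retrieval it replaces. Golgi transit typically takes tens of minutes, so I expect accumulation over this short treatment, with plenty left to retrieve. Fixation should retain that pool, along with protein that hasn't yet left the ER.

TPEN also binds copper, but copper loss would need its own rapid effect on retrieval to matter, whereas zinc dependence is already given. Reversal by zinc would argue further against it, since TPEN holds copper much more tightly than zinc. Could leftover TPEN block that rescue? Even without washout, it can capture only 10 µM of the 20 µM zinc, leaving ample for pyrithione to deliver.

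I therefore predict that Pearson's coefficient with GM130 will start low, rise with TPEN, and fall towards baseline with zinc pyrithione. The calnexin coefficient should start high, fall and then recover, probably with a smaller swing because much ERp44 remains in the ER. Recovery may be incomplete at 15 minutes, and the DMSO controls should stay essentially flat.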